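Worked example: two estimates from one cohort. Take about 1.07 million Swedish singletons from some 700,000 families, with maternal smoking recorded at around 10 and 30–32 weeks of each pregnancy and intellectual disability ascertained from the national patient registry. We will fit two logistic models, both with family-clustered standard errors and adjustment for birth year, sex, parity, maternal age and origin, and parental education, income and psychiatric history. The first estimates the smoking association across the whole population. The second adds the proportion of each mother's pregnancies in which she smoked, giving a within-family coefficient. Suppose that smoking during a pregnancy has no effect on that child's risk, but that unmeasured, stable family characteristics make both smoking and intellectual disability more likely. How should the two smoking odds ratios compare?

I'll start with the family characteristics, which feed both the antenatal smoking record and the child's eventual diagnosis. Adjustment removes only what the measured covariates capture, so the remainder lands in the population smoking coefficient. Clustering changes only its standard error.

When I add each mother's smoking proportion, that term takes up the stable differences between families. Only children and siblings with identical exposure are effectively left behind, and the smoking coefficient comes from mothers whose smoking changed. Unreported smoking or missed diagnoses could dilute a real effect at this step, but here there is none to dilute.

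Could anything pass from one pregnancy to the next? Earlier smoking might affect a later child, but I see no plausible substantial route when it does nothing to the child directly exposed. An affected child might instead change the mother's later smoking. To matter, that would have to shift smoking systematically in a sizeable share of affected families. Intellectual disability is often diagnosed at school age, after the next pregnancy, so I expect little bias.

I expect the population odds ratio to be above 1 and the within-family odds ratio to be close to 1, with a wider confidence interval. The familial association will appear in the coefficient for the smoking proportion.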